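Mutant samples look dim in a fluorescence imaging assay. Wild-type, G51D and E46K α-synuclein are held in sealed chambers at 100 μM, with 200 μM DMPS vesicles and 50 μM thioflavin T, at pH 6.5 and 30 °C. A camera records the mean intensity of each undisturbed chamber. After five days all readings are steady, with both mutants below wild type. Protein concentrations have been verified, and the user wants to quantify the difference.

The likely cause is that the mutants have not yet gone through their main transitions. With DMPS, they can spend 200–300 h at baseline or on intermediate steps before outshining wild type by a factor of 50 or more. Even a two-week recording can underestimate them.

1. Restart with a 600 h acquisition, imaging every 20 minutes and keeping all chambers for at least 400 h. Use low-binding surfaces, tight seals and 0.01% sodium azide. Close the shutter between frames.

2. Disable automatic exposure. Choose fixed settings that put the wild-type plateau above background but within the lowest 1% of the camera's range. Saturated pixels make a growing signal look finished.

3. Collect a circular dichroism spectrum at time zero. Harvest spare chambers at 200, 400 and 600 h for further spectra and electron microscopy, since fibrils can thicken and acquire β-sheet without brightening.

4. After 400 h, consider stopping only if every variant has both risen and levelled. A sensible, though unvalidated, test is that each chamber's 12 h medians over the last 100 h span less than 5% of its total rise. Any new rise resets that clock. At 600 h, either continue or label unresolved chambers as still rising or not detected.

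5. View each trace on a logarithmic scale so that small early steps remain visible. List the midpoint and height of every transition, and give rankings at matched times, such as 100, 200 and 400 h.

6. Before trusting or discarding a late increase, look for it in a separate protein preparation, along with a stronger β-sheet signal near 218 nm and visible fibrils.

Intensity is not fibril mass, so assay the remaining soluble protein if amounts matter. The two mutants may finish too close to order without replicates. This schedule rests on one laboratory's work and does not guarantee completion, so check it with a long pilot in your own chambers.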